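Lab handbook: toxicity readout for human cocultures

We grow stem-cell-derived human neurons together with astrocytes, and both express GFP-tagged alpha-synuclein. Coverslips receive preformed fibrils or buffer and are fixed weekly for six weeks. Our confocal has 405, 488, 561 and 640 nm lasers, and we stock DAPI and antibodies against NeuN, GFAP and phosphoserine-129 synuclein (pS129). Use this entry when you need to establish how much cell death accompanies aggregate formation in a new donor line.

1. Collect z-stacks of DAPI at 405 nm, GFP at 488 nm, NeuN or GFAP at 561 nm and pS129 at 640 nm. Use preset positions so that attractive antibody staining cannot steer field selection.

2. Calibrate size and intensity cutoffs on buffer-treated coverslips. These show the smooth cytoplasmic signal and synaptic dots that must not be counted.

3. Finalize the inclusion list using only GFP, accepting dense, bright bodies whether rounded or flame-shaped. This step matters most. In synuclein-GFP mice, the few inclusions that fail to stain for pS129 are often in pyknotic cells, so insisting on antibody confirmation removes deaths from the tally.

4. Trace each somatic inclusion to its own nucleus through the stack, because neurons often lie on top of astrocytes. Grade nuclear condensation with the other channels hidden, then add pS129 status and cell identity. Never delete a cell for lacking a marker, since dying cells can lose them.

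5. Calculate pyknotic hosts over all listed hosts for each independent culture, and repeat within each pS129 class. This exposes any loss from antibody gating. As an arithmetic example, if one host in twenty is negative, with 60% pyknosis against 1% among positives, the total is 0.05 × 60% + 0.95 × 1%, or about 4%. Gating would return 1%.

6. Present neurons, astrocytes and unidentified cells separately every week. In mouse cortex, neurons with inclusions typically die within a week or two, while astrocytes can remain for months and come to hold the large majority. A falling pooled percentage may just mean that the vulnerable cells are gone.

7. Verify the calls on sister coverslips, concentrating on pS129-negative objects. Anti-GFP in a second channel distinguishes the tag from autofluorescence, ubiquitin supports aggregation, and cleaved caspase-3 or TUNEL supports death.

These precautions rest on one strongly overexpressing mouse line, and human cells may differ. Use steps 5 and 6 to learn how much they matter for each donor.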